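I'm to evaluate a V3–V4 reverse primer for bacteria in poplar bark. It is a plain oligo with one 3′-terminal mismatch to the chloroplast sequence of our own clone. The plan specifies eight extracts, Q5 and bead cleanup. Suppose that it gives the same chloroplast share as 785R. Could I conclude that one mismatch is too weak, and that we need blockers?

The obvious worry is that our trees differ from the reference, but the sequence comes from this very clone. My real difficulty is that I'd be testing a feature under conditions that can destroy it. Wherever an enzyme edits mispaired ends, a mismatch that has been removed looks just like one that never hindered anything.

Q5 is such an enzyme. Equal chloroplast shares might mean only that it trimmed my primer, and I'd wrongly reject a design that can nearly eliminate chloroplast unaided. For poplar that remains a suspicion, since labs' findings conflict and grapevine galls provide an unexplained exception.

To make the test fair, I'll begin with a phosphorothioate bond between the primer's last two bases, or with non-proofreading Taq. I'll compare against 785R on the same extracts, scoring each organelle separately so that persistent mitochondria don't disguise success. Chloroplast should nearly disappear. If it stays, I'll recheck the mismatch, protection and polymerase before pricing blockers.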